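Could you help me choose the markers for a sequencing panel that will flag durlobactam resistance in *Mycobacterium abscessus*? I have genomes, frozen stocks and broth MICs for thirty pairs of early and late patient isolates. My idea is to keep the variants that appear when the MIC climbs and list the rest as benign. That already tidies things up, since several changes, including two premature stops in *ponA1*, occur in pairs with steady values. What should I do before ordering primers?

Remeasure the MICs by agar dilution before you call anything benign. In laboratory strains, PonA1 loss produces a rise of more than sixteenfold on agar, while broth shows a doubling at most. Other resistance mechanisms can be hidden too. Your filter could therefore discard the best markers you have.

1. Revive all thirty pairs. Begin with those carrying the stops, but do not use broth results to exclude any.
2. Fill 48-well plates with Middlebrook 7H10 agar containing durlobactam in twofold steps from about 1 to at least 128 mg/L. Leave some wells without drug.
3. Bring each culture to an OD600 of 0.05 and place 15 µL in each well. Keep partners in the same run, along with the type strain.
4. Incubate for five days. Start with 37 °C, validate that choice locally, and settle in advance how you will score haze and single colonies.
5. Check that the drug-free wells grew and that the type strain reads about 8 mg/L. Record the lowest concentration with no visible growth, or a lower bound if every well grew.
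6. Calculate late agar MIC divided by early agar MIC. Label a pair as having reduced susceptibility when this is four or more in independent runs.
7. Use your genomes to confirm that the partners are related, then rank variants against the new labels. Keep shifted pairs with intact *ponA1*, since they may point to other markers.

Meanwhile, annotate the two stops as suspected resistance variants. The panel's documentation should also explain that finding no marker does not establish susceptibility.

The evidence is narrow, resting on one strain background and a comparison with 7H9 broth, without Mueller-Hinton. Comparing your two sets of MICs will show how well it holds in your collection. The fourfold rule is a working definition, and it does not tell you how patients or durlobactam–β-lactam combinations will fare.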